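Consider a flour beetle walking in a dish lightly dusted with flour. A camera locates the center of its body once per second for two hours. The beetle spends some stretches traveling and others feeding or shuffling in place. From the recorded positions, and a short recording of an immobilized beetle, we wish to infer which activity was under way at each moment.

Persistent activities suggest a hidden Markov chain with a small switching probability ε = Δt/τ. A one-frame excursion requires two switches, costing about 2 ln(1/ε) in log probability.

Positions yield velocities, but short steps leave angles dominated by noise. We therefore retain only a Bernoulli reversal flag, v₁·v₂ < 0. The continuous features x are speed and acceleration, |v₂−v₁|/Δt (summing velocities at reversals), each transformed by asinh(value/noise).

Constant Gaussian scatter would cost q/2 per frame, where q = (x−μ)ᵀS⁻¹(x−μ) for state mean μ and scale matrix S. Differences between states then grow without limit, so one stumble can pay for both switches.

Real scatter fluctuates with stumbles and tracking errors. Averaging the Gaussian over gamma-distributed precision gives Student's t. With two features and five degrees of freedom, its density is proportional to |S|^(−1/2)(1+q/5)^(−3.5), with S = 0.6C for covariance C. If states share C, their likelihood ratio approaches one for extreme observations.

Hence we iterate forward-backward and weighted moments with C pooled and ε fixed, relaxing both once after convergence. Vary τ from 86,400 s downward, and expect to miss events lasting only a frame or two.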